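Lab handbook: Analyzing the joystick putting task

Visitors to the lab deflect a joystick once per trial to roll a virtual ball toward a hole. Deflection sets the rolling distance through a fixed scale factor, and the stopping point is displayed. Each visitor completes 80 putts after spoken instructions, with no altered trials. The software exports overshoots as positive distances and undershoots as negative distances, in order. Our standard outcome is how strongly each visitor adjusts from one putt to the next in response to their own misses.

Spoken instructions cannot teach the scale factor, so the export begins while the visitor is still learning it. Expect an opening run of large overshoots or large undershoots. These can dominate a fit to all 80 putts and lower the rate by several tenths, depending on the initial guess.

1. **Start from the end.** Fit an intercept-only robust regression with bisquare weights to putts 71 to 80. These are the likeliest to be settled, and the weights limit the influence of a stray putt.
2. **Measure the precision of that mean.** Record its 95% confidence interval width, 2·t(0.975, n−1) times the standard error, for n putts. This is the score for comparing windows.
3. **Work back to the first putt.** Refit with 70 to 80, then 69 to 80, and so on. Try every start, because the width fluctuates along the way.
4. **Select the narrowest interval for each visitor.** Settled putts usually improve precision and learning putts worsen it. Using the last thirty can also avoid the learning phase, but tends to give a less precise rate.
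5. **Inspect the selection.** Mark it on an error plot and confirm that it is level and close to zero. A window is returned even if learning never finished, and very short ones are suspect.
6. **Estimate the rate there.** With e denoting signed error, robustly fit e[t+1] − e[t] = b0 + b1·e[t]. Record −b1, its confidence interval and the putts included, so that others can reproduce it.
7. **Move the start a little later and refit.** The rate should barely change. This matters because the selection rule has mainly simulation support.
8. **Compare with the selected errors shuffled.** Independent noise yields about one, so the rate is an index and cannot be read as a fraction corrected.

Do not apply these steps to sessions with catch-trial perturbations. For those, regress the next error on perturbation size, which gives a different, noncomparable quantity.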